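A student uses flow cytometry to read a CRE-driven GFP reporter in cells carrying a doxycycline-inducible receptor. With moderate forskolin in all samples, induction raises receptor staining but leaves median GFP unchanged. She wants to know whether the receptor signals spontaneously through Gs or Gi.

**Does unchanged fluorescence exclude either pathway?**
No. GFP reflects their net effect, and induction can strengthen opposing activities together.

**Which condition should she vary?**
She should use zero, submaximal and high forskolin, dividing induced by uninduced fluorescence at each. Weak background stimulation favors detecting Gs, while strong stimulation favors Gi.

**How can she expose each activity?**
She should disable its opponent and recalculate the ratio at submaximal forskolin. Values above one after pertussis toxin support Gs. Values below one in Gαs/olf knockouts support Gi. Known constitutive receptors should verify both interventions.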